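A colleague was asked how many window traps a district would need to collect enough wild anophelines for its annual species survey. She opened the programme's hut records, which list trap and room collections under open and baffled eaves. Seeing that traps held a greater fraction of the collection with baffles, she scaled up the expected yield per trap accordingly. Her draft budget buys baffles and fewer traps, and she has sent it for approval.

The saving rests on a fraction whose denominator includes the room count. Baffles may restrict entry, raising that fraction by some 20 points while traps deliver no more specimens. Before cutting the order, compare absolute trap and room counts under each configuration. Then calculate the trap-nights required as specimens needed divided by mean nightly trap catch, carrying its uncertainty through. If only the room count fell, no saving has been demonstrated. Experience elsewhere is mixed and baffles may sometimes help, so confirm the yield in local houses.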